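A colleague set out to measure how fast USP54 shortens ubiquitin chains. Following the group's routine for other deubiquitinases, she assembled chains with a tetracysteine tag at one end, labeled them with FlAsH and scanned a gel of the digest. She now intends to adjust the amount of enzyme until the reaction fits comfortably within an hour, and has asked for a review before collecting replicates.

She should change the label first. USP54 is less active in the presence of FlAsH, so tuning the enzyme could produce a convincing time course that still understates its activity. The better substrate carries TAMRA–maleimide on one cysteine placed at the proximal ubiquitin's C terminus, and it is worth remaking the chains to get it. She should then run that substrate beside unlabeled chains in matched reactions, checking by Coomassie that both disappear at a similar pace. Optimization comes afterward, guided by the unlabeled chains, which can also supply an approximate rate while she rebuilds.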